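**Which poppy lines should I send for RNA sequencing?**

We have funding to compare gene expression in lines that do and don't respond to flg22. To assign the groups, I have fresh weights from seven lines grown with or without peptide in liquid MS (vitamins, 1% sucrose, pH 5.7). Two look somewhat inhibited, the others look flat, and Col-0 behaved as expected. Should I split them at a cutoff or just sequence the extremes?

**Best answer:** Redo the weights without sucrose before you do either. At 1%, it can obscure flg22 growth inhibition in poppy, so you could end up paying to compare two groups of responders. Col-0 won't warn you, since Arabidopsis responds even when fed sugar.

Support for this is still narrow, so check it in your own material. Give each line water or 5 µM flg22 in both 0% and 1% sucrose. Use the same MS strength throughout, with 500 µL per well, and don't replace the liquid. After five to seven days, weigh eight or more seedlings per condition, then do a second independent run.

Work out 100 × (1 − mean treated weight / mean mock weight) for every line, medium, and run. Something near 25% is a realistic poppy response.

Assign groups from the sugar-free values, provided the mocks are healthy and the inhibition repeats. Test any remaining flat lines for an oxidative burst with Amplex Red on roots. If all seven now respond similarly, your original split depended on the medium, and the sequencing design needs rethinking.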